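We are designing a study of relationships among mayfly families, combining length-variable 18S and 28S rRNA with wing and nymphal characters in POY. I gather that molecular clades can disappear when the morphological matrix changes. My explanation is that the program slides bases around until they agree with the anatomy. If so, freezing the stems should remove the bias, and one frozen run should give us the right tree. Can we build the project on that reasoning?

You can use it as a working hypothesis, but it cannot justify a single run. The sliding is your assumed step. It is the likely cause, yet morphology could also be overruling sequences that offer little support when freely aligned. Moreover, the effect and the benefits of constraints are known for chelicerate SSU and LSU D3 under parsimony in POY 4.0. There, the full procedure is quicker and, at equal costs, less sensitive to the matrix, with fragment boundaries and helix coding possibly contributing. Greater accuracy is not established, and freezing preserves your alignment errors too.

Build the project around a comparison instead.

1. Fit sequences to structural templates within families, then between them. Use Mfold for doubtful regions and RNAalifold for consensus structures, and verify stems through compensatory changes.

2. Supply reliable regions as prealigned, at equal costs with gaps as a fifth state. Supply every uncertain region as its own unaligned fragment, keeping variable stem tips with their loops.

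3. Assign non-homologous helices to different fragments, score helix presence as a single character, and omit the bases of novel helices.

4. Most importantly, run constrained and unconstrained combined searches at equal costs, with morphology weighted one. Repeat both with another morphological matrix. Also search each data type alone to see what combining loses.

5. When exploring other costs, alter them only in uncertain regions. Set the morphology weight to (molecular tree length under that scheme) / (molecular tree length under equal costs). Select the scheme with the lowest (combined length − sum of separate partition lengths) / combined length, and give Bremer values. These conventions, like step 3, are practical options with no demonstrated edge over others.

Disregard a small length advantage for unconstrained trees, which comes with freer alignment. Budget for all four combined searches, present the constrained tree by default, and mark matrix-dependent family groupings as unresolved.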